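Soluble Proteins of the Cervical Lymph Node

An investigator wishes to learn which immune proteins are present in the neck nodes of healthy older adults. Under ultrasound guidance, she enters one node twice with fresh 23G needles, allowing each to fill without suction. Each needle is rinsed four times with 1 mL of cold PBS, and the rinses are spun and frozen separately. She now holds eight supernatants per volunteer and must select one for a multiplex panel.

She should assay the first flush of the second pass, even if it is pink. Flushing dilutes a needle's few microliters roughly a hundredfold, so recovery can matter more than cleanliness. The cleaner-looking first pass tends to give weaker, less consistent profiles, and pooling later flushes dilutes the signal further.

To assess carryover, she should fill an identical needle with finger-prick blood, flush it with 1 mL of PBS, and process it identically. Using one detection rule, she then counts proteins found only in the aspirate. Evidence for the second pass is thin, so a pilot comparing both first flushes is worthwhile.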